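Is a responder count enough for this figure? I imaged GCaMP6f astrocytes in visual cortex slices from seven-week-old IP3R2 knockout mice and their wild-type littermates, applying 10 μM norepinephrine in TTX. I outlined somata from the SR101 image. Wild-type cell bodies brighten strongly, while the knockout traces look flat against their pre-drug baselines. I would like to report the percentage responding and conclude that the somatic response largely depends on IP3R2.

Yes, a count suits these data.

Counting becomes misleading when knockout cells still cross the threshold with a smaller signal. That can happen in the ventral tegmental area, where knockout somata may answer norepinephrine with a low, sustained rise, so the genotype effect lies mainly in size and shape. Evidence there is thin, and labs disagree even about wild-type responses, so anyone working in that region has to check their own preparation.

Your slices come from visual cortex, where deleting IP3R2 largely silences somata. Your wild types show that the drug and indicator work, and the flat knockout traces are the expected result.

Calculate ΔF/F0 = (F − F0)/F0, with F0 as the pre-drug mean. Score a soma as responding if it exceeds its baseline mean by four standard deviations, using the same window for both genotypes. Plot the percentage for each mouse, compare the groups and include representative traces. Keep the word "somatic" in your conclusion, since fine processes can retain calcium signals without IP3R2.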